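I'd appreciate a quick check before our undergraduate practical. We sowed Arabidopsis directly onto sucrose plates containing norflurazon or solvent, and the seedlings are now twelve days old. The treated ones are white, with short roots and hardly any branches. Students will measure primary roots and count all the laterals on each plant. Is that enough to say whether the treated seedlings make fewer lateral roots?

Yes, go ahead with total counts. They become misleading when seedlings first grow without the inhibitor and then receive it, since the older root gains laterals while subsequent growth loses them. Yours have been on norflurazon since sowing, so there is no previously untreated stretch to score separately.

Have students count emerged laterals over the full root, including zeros, and compare treatments with plates as replicates. Show primary root lengths alongside. A lower count supports saying that continuous exposure yields fewer emerged laterals, although it does not identify which carotenoid product is responsible.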